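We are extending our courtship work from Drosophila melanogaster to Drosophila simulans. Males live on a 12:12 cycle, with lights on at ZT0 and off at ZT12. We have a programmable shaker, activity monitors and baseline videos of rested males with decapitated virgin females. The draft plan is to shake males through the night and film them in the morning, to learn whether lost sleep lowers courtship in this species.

Expand the plan before starting. In melanogaster, shaking from ZT12 to ZT0 leaves morning courtship roughly intact, so that schedule alone could miss an effect.

1. **Vary duration and end time.** Run ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4, shaking intermittently for about 15 seconds per minute. This choice matters most. In melanogaster, the later 12-hour window reduces courtship, and both 16-hour windows impair it severely. The evidence covers one strain under narrow conditions, so treat the simulans run as a pilot.

2. **Test undisturbed males at both end times.** Moving the window also moves the assay, and each group needs a control for that hour. Even so, you cannot separate the timing of deprivation from the timing of the test.

3. **Keep the assay constant.** Start with about 24 males per group. Film for 10 minutes, beginning about 30 minutes after shaking stops, so that recovery time is equal.

4. **Deliver the same shaking in a shorter window.** Total shaking equals window length times the fraction spent shaking. ZT12-ZT4 at 15 seconds per minute and ZT20-ZT4 at 30 seconds per minute both deliver four hours and end together. Much better courtship after the shorter window implicates prolonged sleep loss. Males shaken the previous day are a weaker control because they can recover from mechanical stress overnight.

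5. **Measure lost sleep and rebound in parallel groups.** Compare recovery sleep with the same hours before deprivation. Lost sleep alone does not demonstrate high sleep need, so calibrate the shaker using both measures.

6. **Record walking.** Males deprived for 16 hours may slow down but should still move. An immobile male tells you little about courtship drive.

7. **Name the schedule in your conclusion.** Normal courtship after one night does not show that longer or later deprivation is harmless.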